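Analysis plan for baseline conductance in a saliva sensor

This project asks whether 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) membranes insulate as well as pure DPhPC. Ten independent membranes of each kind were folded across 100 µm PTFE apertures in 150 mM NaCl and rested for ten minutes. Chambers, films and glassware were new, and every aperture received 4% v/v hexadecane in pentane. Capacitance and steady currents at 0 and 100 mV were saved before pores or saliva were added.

A shared pretreatment can distort this comparison when it contains silicone oil, with which the hybrid is reported to leak although DPhPC does not. Here the only oil was hexadecane, which suits both, and the new equipment had no earlier coating to carry over. We will therefore compare the groups directly, with no additional oil conditions.

1. We will review capacitance to confirm that each recording came from a thin membrane. Oil plugs will be excluded and counted, since their low currents would falsely suggest excellent insulation.
2. We will average the current at each voltage after the charging transient has decayed, using the same window length throughout.
3. Leak conductance will be calculated as G = [I(V) − I(0)]/V. With current in pA and voltage in mV, the result is in nS. Each membrane will contribute one value.
4. All values will be plotted by composition, with the median and range. Leaky membranes will stay in the analysis because leakage is the outcome of interest.
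5. The main estimate will be the difference in mean conductance, hybrid minus lipid, with a 95% Welch confidence interval. A rank-based comparison will serve as a check if the values are strongly skewed.
6. We will also give the number in each group below 0.1 nS, the rule-of-thumb limit corresponding to 10 pA at 100 mV.
7. Any clear difference will be read as a difference between the two membrane compositions under these preparation conditions. A wide interval spanning zero will be called inconclusive.

If the hybrids routinely meet the leak limit, they will proceed to pore insertion, where single-pore conductance will be measured in each composition. Tolerance of saliva will be assessed separately, because a good seal in buffer does not establish it. Our conclusions will apply to the polymer, blend ratio, aperture size and buffer used here.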